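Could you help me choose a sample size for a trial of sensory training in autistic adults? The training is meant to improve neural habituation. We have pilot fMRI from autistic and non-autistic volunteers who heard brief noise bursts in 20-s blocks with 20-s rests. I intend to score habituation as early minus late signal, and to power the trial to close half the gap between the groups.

First check what that gap represents. Each burst's undershoot depresses later responses, so unequal undershoots can separate groups that habituate identically, giving your trial the wrong target.

Using percent change from a recovered baseline (−4 to 0 s), average transient (4–6 s), sustained (12–20 s) and offset (26–30 s) responses. Compare sustained responses among offset-matched volunteers, and fit sustained ~ group + transient + offset.

If a gap remains, power for half of it, allowing for its uncertainty. Otherwise, reconsider the endpoint, remembering that adjustment can also hide real effects.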